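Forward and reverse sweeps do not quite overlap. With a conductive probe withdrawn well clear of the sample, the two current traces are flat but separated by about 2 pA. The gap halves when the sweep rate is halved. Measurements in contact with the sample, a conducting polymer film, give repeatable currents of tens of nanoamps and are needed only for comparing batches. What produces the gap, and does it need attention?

The gap comes from stray capacitance between the probe, holder, wiring and sample, and it needs no attention for your comparison.

Sweeping the voltage draws a charging current equal to the capacitance times the sweep rate. It changes sign with sweep direction, giving two flat traces whose separation halves when the rate does, just as you see. At 1 V/s, a 2 pA gap would correspond to 1 pF, an ordinary value.

That is about 0.01% of a 20 nA signal, far below normal variation between contacts. Averaging the forward and reverse traces would cancel it if you ever needed picoamp accuracy. For now, carry on with the same sweep rate, contact force and probe type, and sample several spots per batch.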